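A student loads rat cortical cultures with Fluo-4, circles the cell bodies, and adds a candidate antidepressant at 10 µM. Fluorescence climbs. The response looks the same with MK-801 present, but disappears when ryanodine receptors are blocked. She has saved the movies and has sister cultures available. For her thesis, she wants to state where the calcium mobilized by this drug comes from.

**1. Do her two inhibitors rule out NMDA receptor influx?**

No, because both were read in the soma. Somata are rich in ryanodine-sensitive stores, while NMDA receptors concentrate on dendrites, so substantial influx can go unseen. She has shown only that the somatic rise depends on stores.

**2. How should she extend the imaging?**

She should draw separate soma, neurite, and total cellular masks from baseline images, confirm that each detects NMDA, and calculate background-subtracted (F − F₀)/F₀, with F₀ as baseline, near one and five minutes. She needs vehicle and several concentrations, each with no blocker, MK-801, store blockade, and both, since somatic MK-801 sensitivity may emerge only at higher concentrations.

**3. What if MK-801 still seems inactive?**

The dendritic explanation is inferred, so imaging cannot replace an influx assay. She should add ⁴⁵Ca with the drug for ten minutes, wash in ice-cold calcium-free buffer with 2 mM EGTA, lyse, and count. Fractional block is 1 − (drug with blocker − blocker alone)/(drug − vehicle). Block by MK-801 indicates NMDA receptor involvement, possibly indirect.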